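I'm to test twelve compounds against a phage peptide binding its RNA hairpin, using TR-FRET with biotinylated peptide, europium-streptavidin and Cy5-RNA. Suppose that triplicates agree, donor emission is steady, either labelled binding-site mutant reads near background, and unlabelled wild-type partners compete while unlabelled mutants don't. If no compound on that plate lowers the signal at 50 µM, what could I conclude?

I'd be watching binding through a bulky attachment. Such additions can create contacts of their own, giving a signal that survives when the real site is blocked. With Tat and TAR, streptavidin detection gives a bright, largely nonspecific signal that can hide inhibitors, so dimmer FLAG detection is preferable there.

For that to explain my negatives, though, the signal would have to persist without the binding site and resist competition. On this plate it would do neither. The mutants and competitors would have established specificity with the very reagents and buffer used for the compounds.

So I'd keep streptavidin and report that none of the twelve detectably inhibits binding at 50 µM under these conditions.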